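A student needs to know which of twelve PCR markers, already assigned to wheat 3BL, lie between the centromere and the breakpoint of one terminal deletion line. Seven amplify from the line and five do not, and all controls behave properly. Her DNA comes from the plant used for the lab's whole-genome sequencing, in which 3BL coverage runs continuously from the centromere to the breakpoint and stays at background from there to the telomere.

A marker amplifies when its site survives. The surviving DNA consists of the arm up to the break, plus any distal fragment that became reattached. Presence therefore means either "proximal" or "on a fragment". In a line characterized only by banding, separating these requires lines with more distal breakpoints, which must all retain a truly proximal marker.

Here, sequencing of the same plant shows nothing retained beyond the break. The second possibility drops out, so this one line suffices. Call the seven positive markers proximal and the five negative markers distal.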